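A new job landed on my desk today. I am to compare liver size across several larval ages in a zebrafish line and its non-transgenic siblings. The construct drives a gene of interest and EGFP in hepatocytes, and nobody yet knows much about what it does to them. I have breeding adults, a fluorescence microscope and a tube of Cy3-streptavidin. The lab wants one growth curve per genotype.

What has to be true for those curves to be comparable? The edge I draw must be the liver's edge in every group. Using one stain doesn't ensure that, because streptavidin relies on biotin inside the very cells the construct may disturb. With hepatocyte UHRF1 overexpression, staining is present at 5 dpf and gone by 7, in transgenics only. If our gene behaves similarly, my curve would plunge while the organ was still there, and excluding blanks could empty the group.

That makes the green signal worth protecting. I won't use peroxide, and I'll test whether EGFP withstands processing, with anti-GFP in reserve. Both genotypes will go side by side through overnight 4% paraformaldehyde, methanol dehydration with an overnight hold at 4°C, rehydration, a 90-minute block in 3% BSA, and a night at 4°C in Cy3-streptavidin at 1:500.

Next I'll take two-channel pictures of the left side at each age and look for green tissue that lacks red. If every liver stains completely, Cy3 will do for everything. If only transgenics fade, a technical fault is unlikely, and they need tracing by EGFP.

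Before mixing labels, I must show that the choice of label doesn't itself create a difference. I'll pick an age when transgenics have both and draw each left lobe in one channel without seeing my outline from the other, keeping gut and yolk out. Each larva gives d = ln(EGFP area / Cy3 area). I want no relation between d and size, and an interval around exp(mean d) that hugs one compared with our effect. A nonsignificant difference alone won't satisfy me.

Given agreement, the whole transgenic curve comes from EGFP and the whole sibling curve from Cy3. Without it, I'll need histology or an unrelated liver reporter crossed into both.

The precedent is a single model, and older cells might dedifferentiate or silence the construct, so I'll check late anatomy in several fish. The figure will show projected left-lobe area with labels specified, and staining loss will get its own panel.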